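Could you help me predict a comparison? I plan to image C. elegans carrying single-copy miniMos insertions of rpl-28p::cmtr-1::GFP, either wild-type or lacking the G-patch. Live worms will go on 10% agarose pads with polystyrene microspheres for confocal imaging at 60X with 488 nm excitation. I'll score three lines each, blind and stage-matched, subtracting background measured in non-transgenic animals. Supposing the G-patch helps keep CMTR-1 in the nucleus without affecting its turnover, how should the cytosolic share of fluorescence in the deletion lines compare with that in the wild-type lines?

Let's follow the fusion protein from gene to pixel. We start with one copy behind the same promoter in every line. Because miniMos lands at different sites, output can vary, but taking cytosolic over total fluorescence largely cancels that, and three lines would expose an odd insertion.

Could this strong promoter make enough protein to saturate nuclear binding sites or form aggregates? To erase our difference, the excess would have to leave even the wild-type fusion mostly outside the nucleus, or trap both versions there. That is unlikely from a single copy. Some spillover could raise both baselines and narrow the gap, but should preserve its direction. Comparing cells of similar total brightness will show whether dose matters.

Next, the protein folds and is imported. The fusion is well over 100 kDa, so it crosses nuclear pores poorly by diffusion, but ongoing synthesis, export and mitosis all supply the cytoplasm. If retention weakens and turnover stays the same, what the nucleus loses must appear outside it, still carrying GFP. Clipped GFP would spread through both compartments, but it would have to dominate the signal to hide the shift, and nothing here suggests that.

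Finally, we collect the light. The worms are alive and held mechanically, so nothing is extracted or washed away. Gut granules fluoresce at 488 nm, and a dim protein spread through a large cytoplasm could sink into that background. Our non-transgenic subtraction handles the average contribution, and choosing hypodermal cells avoids the worst patches. We should integrate over each compartment's volume and include any cytoplasmic GFP puncta, so relocated protein stays in the sum.

We should therefore expect a higher cytosolic share in the deletion lines, with a lower nuclear share and broadly similar total fluorescence. The nuclei may well remain the brightest structures, since the G-patch need only supply part of the retention.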